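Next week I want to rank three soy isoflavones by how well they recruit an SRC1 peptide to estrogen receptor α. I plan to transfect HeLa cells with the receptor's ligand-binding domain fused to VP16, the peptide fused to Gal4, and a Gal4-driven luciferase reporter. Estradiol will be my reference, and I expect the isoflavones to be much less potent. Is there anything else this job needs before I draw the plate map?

Weak ligands in a HeLa two-hybrid assay remind me of FXR. With its ligand-binding domain, weaker bile acids at 10 μM give no SRC1 peptide response unless RXR is cotransfected, even though Gal4 takes care of binding the DNA. If I were working on FXR, or another receptor that pairs with RXR, I would compare wells with and without added RXR before writing off a compound.

My receptor, though, is estrogen receptor α. It works as a homodimer and does not rely on RXR to recruit coactivators. There is no missing partner for an RXR plasmid to supply, so I have no reason to double the plate.

What I need is the ordinary set of controls. I'll use phenol red-free medium with charcoal-stripped serum to keep background estrogen activity low. Each isoflavone gets a dilution series beside vehicle and estradiol, and empty VP16 wells will tell me whether a response depends on the receptor. I'll transfect the three plasmids as planned and rank the compounds from their curves.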